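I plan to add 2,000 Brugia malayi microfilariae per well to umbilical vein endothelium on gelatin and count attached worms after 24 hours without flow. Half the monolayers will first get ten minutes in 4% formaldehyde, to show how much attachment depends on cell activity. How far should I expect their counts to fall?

Your only baseline is made by a harsh treatment. When preparing a control promotes the outcome being measured, the real effect looks smaller or reversed. In red cell lysis assays, plain buffer can burst cells that added protein would probably protect, so subtracting it hides activity.

Your counts may actually rise. Fixation can increase worm adherence tenfold or more, possibly by altering binding sites, making live cells appear to repel worms. Labs' results are mixed, so check this by keeping fixed wells as a separate surface test.

For the inactive arm, give unfixed cells sodium azide for two hours at 37°C, using the lowest dose that inactivates them, and wash five times. Confirm inactivity and confluence after washing and at 24 hours, and check worm motility. If activity is unnecessary, these wells should bind about as many worms as live ones.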